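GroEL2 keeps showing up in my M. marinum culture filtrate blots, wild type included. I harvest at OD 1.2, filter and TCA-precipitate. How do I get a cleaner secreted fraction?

Harvest earlier, at OD 0.6 to 0.8, since GroEL2 in wild-type filtrate usually means lysis. Wash log-phase cells gently, resuspend at about OD 0.35 in albumin-free medium with a carbon source, and grow overnight at 30°C with gentle shaking.

Pellet at 3,000 g for 10 minutes, leave some liquid above the pellet, and spin the supernatant again. Pass it through a 0.2 µm low-binding filter without forcing it, then precipitate.

Blot known culture equivalents of pellet and filtrate, because a faint trace after concentration is normal. If it stays strong, probe for RpoB. Finding both suggests lysis, so shorten the incubation. GroEL2 alone suggests capsule shedding, so reduce or omit Tween during collection.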